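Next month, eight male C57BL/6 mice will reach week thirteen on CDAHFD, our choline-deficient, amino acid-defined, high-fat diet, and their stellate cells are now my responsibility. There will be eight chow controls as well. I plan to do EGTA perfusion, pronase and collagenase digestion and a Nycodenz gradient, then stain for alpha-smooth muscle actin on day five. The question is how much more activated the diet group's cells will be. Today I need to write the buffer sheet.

Thirteen weeks of CDAHFD in C57BL/6 males falls squarely within the conditions where antibiotic-free stellate preparations consistently turn out contaminated with bacteria. Being able to produce clean chow cultures will not protect me. Admittedly, the pattern is known from only one facility, and whether the organisms come from the gut or get in during isolation remains open. Either way, I could have nothing usable by day five.

The sheet will list EGTA buffer with no antibiotics. For every 100 mL of pronase, collagenase, wash or Nycodenz solution, I need 20,000 U of penicillin, 20 mg of streptomycin and 7 mg of gentamicin. Those amounts give 200 U/mL, 200 µg/mL and 70 µg/mL, respectively. I will add reminders to sterile-filter both enzymes and sterilize the line.

Bacteria can still get through, so the sheet also needs boxes for microscopy at plating and on each following day. Since I cannot rule out a drug effect on actin staining, all sixteen mice will be processed with these same recipes.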